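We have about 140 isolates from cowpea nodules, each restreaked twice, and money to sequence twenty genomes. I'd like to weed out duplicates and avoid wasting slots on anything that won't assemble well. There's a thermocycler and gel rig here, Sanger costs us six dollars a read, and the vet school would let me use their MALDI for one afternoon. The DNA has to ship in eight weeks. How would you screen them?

I'd fingerprint everything by BOX-PCR, then Sanger sequence one representative per pattern. Mixed cultures and degraded DNA are the main avoidable causes of poor assemblies, so save time for checking the finalists.

1. In week one, freeze everything in 20% glycerol and streak on yeast mannitol agar with Congo red. Record growth rate and colony type. Expect mostly Bradyrhizobium, taking five to ten days. Overnight growers are probably contaminants, but keep those taking two to four days.

2. In weeks two and three, run BOX-A1R PCR on washed, boiled cells, using 30 to 35 cycles with annealing near 53°C and eight minutes of extension at 65°C. Run 1.5% gels slowly, repeating one isolate on each to show how much identical patterns vary. Keep matching isolates from different sites as reserves.

3. In week four, sequence 16S from about 40 representatives, and recA from the Bradyrhizobium, which 16S separates poorly. At one read per gene, that costs at most $480.

4. In week five, choose twenty plus four spares, spread across lineages and sites. Streak from a dilute Tween suspension to release contaminants from the slime, and watch for ten days, with a parallel tryptic soy plate. Repurify anything with double peaks throughout its Sanger trace. If single colonies keep giving two colony types, use a spare, since two organisms can stay together through streaking. To rescue such an isolate, vortex a colony in buffer with dilute sodium deoxycholate at maximum speed for five minutes, plate dilutions, and check that each type breeds true.

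5. In weeks six and seven, extract from young broth cultures, washing the pellets in saline to reduce polysaccharide. Aim for intact DNA with A260/280 near 1.8 and A260/230 near 2, in the amount your provider specifies. That leaves week eight for repeats.

MALDI is a good substitute for BOX if the vet school can cluster your spectra and you bring prepared extracts, but it merges close strains and clinical libraries identify rhizobia poorly.

If you only want symbionts, inoculate cowpeas in pouches with your representatives by week three and score nodules four weeks later. Ask about long reads too, since repeats in symbiosis regions fragment short-read assemblies even from perfect DNA.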